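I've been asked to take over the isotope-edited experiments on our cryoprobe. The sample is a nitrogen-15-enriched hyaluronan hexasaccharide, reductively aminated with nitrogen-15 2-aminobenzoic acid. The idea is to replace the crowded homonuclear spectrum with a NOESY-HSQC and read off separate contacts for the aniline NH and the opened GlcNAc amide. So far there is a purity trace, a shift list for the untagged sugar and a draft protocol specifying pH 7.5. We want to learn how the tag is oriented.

One of my two target protons sits on an aniline, and it probably exchanges through protonation even in mildly basic water. Isotope editing won't rescue it, because a proton that leaves during the transfer delays gives little signal. The draft's pH 7.5 is what generic rates would recommend, yet it could be about two units too low. The sugar amide can stand more base than those rates suggest, so I'll pencil in 9.4. With only one compound behind that number, I need to confirm it in our buffer.

First I'll make the sample up in 95% H2O/5% D2O and walk it from pH 6 to about 10, tightening the increments after 8.5. At each stop I'll take a nitrogen-decoupled 1D spectrum and a quick HSQC, at the temperature of the long experiment. The nitrogen window and pulses must cover the aniline, which lies well upfield of the amides.

I'll log the two linker peaks separately, without letting the other amides stand in for them. Extra linewidth is about k/π Hz for exchange rate k. Whichever pH does most for the weaker peak gets the NOESY-HSQC, and I can go colder if it's borderline.

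Next I have to find out whether base has changed the shape. I'll assign protons and carbons at my chosen pH and again at 6. If the lists essentially coincide, I can reasonably use one structure across the range. If they don't, I may have only the alkaline conformation.

Then I'll check against the untagged sugar's existing list, without putting that sugar in base, where it might epimerize or break down. Residues that haven't shifted can inherit known conformations. The opened ring needs its own NOEs and three-bond couplings, fitted as an ensemble.

Last, I'll plot NH shifts against temperature. If the aniline moves only about 3 ppb/K or less, I'll suspect a hydrogen bond to the ortho carboxylate.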